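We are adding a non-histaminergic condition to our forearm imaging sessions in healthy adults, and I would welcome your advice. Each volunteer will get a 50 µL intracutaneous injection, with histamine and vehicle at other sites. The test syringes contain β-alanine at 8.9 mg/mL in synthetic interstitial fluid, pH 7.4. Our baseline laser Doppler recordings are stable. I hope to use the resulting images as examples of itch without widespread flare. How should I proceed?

Go ahead with the syringes you have prepared. Injection spoils this kind of experiment when the agent is cowhage extract or chloroquine, which flare widely, probably by reaching deeper mechano-insensitive C-fibres. Yours contain β-alanine, which largely spares those fibres at this concentration, so nothing needs replacing.

Image at baseline, 1.5 and 3.5 minutes. Multiply the pixel count above baseline noise by pixel area and keep the larger value. Pilot a cutoff near 1 cm² against your controls, then review any trial showing spreading flare or peak itch below 1 out of 10.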